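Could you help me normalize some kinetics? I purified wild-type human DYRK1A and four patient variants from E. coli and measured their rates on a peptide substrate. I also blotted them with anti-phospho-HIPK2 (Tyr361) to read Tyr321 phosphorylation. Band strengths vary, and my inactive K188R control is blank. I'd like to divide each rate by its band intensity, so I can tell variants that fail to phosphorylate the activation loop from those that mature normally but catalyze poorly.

The usual approach treats that band as phospho-Tyr321 because K188R lacks it, but K188R lacks autophosphorylation everywhere. This antibody also recognizes bacterial DYRK1A-Y321F, probably through other phosphotyrosines, so your denominator could misclassify variants. The evidence is qualitative, and no correction factor is known.

Establish what you are measuring first. Express Y321F alongside wild type and K188R under identical conditions. Probe all three with candidate site antibodies, a general phosphotyrosine antibody and a tag antibody. You need a candidate that detects wild type but loses Y321F while that mutant still carries phosphotyrosine elsewhere.

If one passes, subtract the K188R background and divide by the tag signal, omitting variants whose total protein is barely detectable. You can then compare these relative phosphorylation levels with your rates.

If Y321F stays positive, don't subtract it from wild type, since the substitution can change kinase activity. Identify and quantify the Tyr321 phosphopeptide by tandem mass spectrometry before classifying the variants. Meanwhile, report rates per total enzyme and describe the bands as tyrosine autophosphorylation.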